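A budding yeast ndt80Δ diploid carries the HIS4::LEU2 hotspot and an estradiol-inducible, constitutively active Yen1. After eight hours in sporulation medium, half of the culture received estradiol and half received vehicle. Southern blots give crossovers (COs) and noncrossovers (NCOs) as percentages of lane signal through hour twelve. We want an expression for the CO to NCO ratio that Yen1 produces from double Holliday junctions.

Start with the sources of product. Let J be the signal released from accumulated junctions. Arrested cells also keep making double-strand breaks, whose young intermediates yield an amount B of NCOs in the uninduced culture.

Suppose the nuclease intercepts an amount D of that supply and resolves everything without bias. Neglecting background COs, the induced culture gains:

ΔCO = (J + D)/2

ΔNCO = (J + D)/2 + B − D

Subtracting the uninduced gain removes B but leaves the loss of D:

Apparent ratio = (J + D)/(J − D)

As D approaches J, an unbiased enzyme appears to make only COs. Interception is an inferred mechanism, and these blots do not measure D, so arithmetic cannot rescue them. The experiment must bring B and D close to zero while preserving J. Removing Sgs1 throughout meiosis fails that requirement, because normal crossover-designated junctions need it to form efficiently. Breakage must therefore stop after junctions have formed.

1. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin removes a break-forming protein from the nucleus.
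2. When Zip1 staining shows 80–85% of cells fully synapsed, at about seven hours, split the culture into 1 µg/mL rapamycin and vehicle.
3. Wait about an hour for breaks to fade. Establish in a pilot that junctions, COs and NCOs plateau with rapamycin alone while NCOs rise without it. This tests whether B is near zero. If it fails, check depletion and induce later.
4. Sample, split both cultures into 4 µM β-estradiol and vehicle, and collect through hour twelve.
5. Measure junctions in psoralen-crosslinked XhoI digests and products in XhoI plus NgoMIV digests.
6. In the culture given both drugs, calculate (final CO − CO at induction)/(final NCO − NCO at induction).

An unbiased enzyme now gives about one, and higher values indicate CO bias. Duplicates at one hotspot can reveal only large departures.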